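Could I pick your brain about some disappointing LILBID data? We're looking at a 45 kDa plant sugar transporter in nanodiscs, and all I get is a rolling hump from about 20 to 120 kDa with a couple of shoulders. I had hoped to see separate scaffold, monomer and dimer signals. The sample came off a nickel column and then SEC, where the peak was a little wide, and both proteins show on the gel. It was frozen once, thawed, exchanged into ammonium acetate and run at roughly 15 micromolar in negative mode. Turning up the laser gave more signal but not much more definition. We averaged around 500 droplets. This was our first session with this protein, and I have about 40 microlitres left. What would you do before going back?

I'd make a fresh, tighter prep. The wide SEC peak suggests mixed, lipid-rich discs, possibly worsened by freezing, and leftover salt would blur them further. More droplets won't help.

First, desalt 20 µL twice into 50 mM ammonium acetate and run 10 µL on analytical SEC. A void peak or further broadening means remaking it. Otherwise, rerun the desalted portion, where sharper peaks would implicate salt.

For the new prep, try 20 and 40 percent less lipid, keep only the central SEC fractions and don't freeze. If you used PC or dioleoyl lipids, also try DMPG, which tends to leave fewer adducts on the scaffold, but confirm the transporter still binds sugar. Check your scaffold's mass too, since an MSP1D1 dimer, at 44 to 50 kDa, overlaps your monomer. MSP1E3D1 avoids that, though it carries more lipid.

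Bring empty discs and transporter in DDM. If even the empty discs give a hump, look at buffer and instrument settings.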